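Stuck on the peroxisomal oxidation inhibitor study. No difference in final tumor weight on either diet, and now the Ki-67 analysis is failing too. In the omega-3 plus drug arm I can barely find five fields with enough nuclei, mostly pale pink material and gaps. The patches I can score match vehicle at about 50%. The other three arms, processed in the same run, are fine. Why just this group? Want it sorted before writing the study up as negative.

Don't write it up as negative yet. Pale pink material with few nuclei sounds like necrosis, and finding it only with omega-3 plus drug suggests the combination may be killing much of the tumor. Dead tissue, fluid and stroma still weigh something, and Ki-67 in surviving patches only tells you that the survivors are cycling, so both readouts could miss a real effect.

Get H&Es through the middle of every tumor in all four arms, ideally read blind by a pathologist. Ghost cell outlines and nuclear fragments indicate necrosis, which also tears out to leave gaps. Round, sharp-edged vacuoles suggest dissolved lipid, checkable with Oil Red O on frozen tissue, while fibrillar pink material suggests scar, which trichrome will show. Poor fixation is less likely, but check whether this arm was harvested separately, and recut onto charged slides if tissue has lifted. Keep tumors that tear, since they may be your best responders.

Then stain for pan-keratin (or a human-specific marker if your line lacks keratin) and measure viable and necrotic area across whole sections in QuPath. Count only positive cells with intact nuclei outside necrosis, since debris can retain keratin. Viable fraction is their area divided by total tissue area, including necrosis and stroma but excluding gaps. Estimate viable mass as weight times viable fraction, which runs high if the tumors held fluid, and test the diet by drug interaction with each mouse as one replicate. Report this as a post hoc analysis, with Ki-67 labeled as applying to viable tissue. Next time, prespecify viable mass as the primary endpoint, using drained weights.

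If necrosis holds up, stain its borders for cleaved caspase-3 and 4-HNE. Lipid peroxidation is plausible with extra omega-3 and impaired peroxisomal oxidation, though apoptosis is likelier, and claiming ferroptosis would require a rescue experiment, such as ferrostatin-1 in culture. Save any frozen tissue for lipid analysis.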